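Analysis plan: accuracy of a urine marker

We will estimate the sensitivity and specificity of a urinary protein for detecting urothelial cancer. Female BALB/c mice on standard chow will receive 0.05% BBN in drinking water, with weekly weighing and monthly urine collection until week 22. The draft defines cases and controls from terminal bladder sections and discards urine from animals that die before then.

Before calculating accuracy, we will redefine cases using sections of both renal pelves, both complete ureters, and bladder. Bladder-negative mice would mostly be false controls: roughly 85–90% of evaluable animals should have upper tract urothelial carcinoma by weeks 17–20, against under 20% with bladder cancer. Invasive upper tract disease is also the likeliest reason for wasting and the frequent earlier deaths, so we will necropsy casualties, retain their urine, and finish near week 17. Untreated mice will supply normal controls. Diet can shift tumor site and will stay constant. Because evidence is limited, a pilot will verify these expectations.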